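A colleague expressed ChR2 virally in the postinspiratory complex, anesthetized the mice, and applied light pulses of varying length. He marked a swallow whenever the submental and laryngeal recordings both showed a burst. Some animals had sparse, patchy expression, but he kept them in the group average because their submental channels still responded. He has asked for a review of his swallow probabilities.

These probabilities may be too high. Sparse, uneven expression can leave the submental channel active while reversing the normal sequence. He should check which channel peaks first and plot burst length against pulse length for each mouse and pattern. Swallows peak submentally first, outlast short pulses, and keep a steady length. Paired bursts that peak laryngeally first, remain within the light, and grow with it belong in a separate category, since calling them ordinary laryngeal activation would conceal the abnormality. Evidence tying this to expression is thin, so he should compare his scores with blinded histology.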